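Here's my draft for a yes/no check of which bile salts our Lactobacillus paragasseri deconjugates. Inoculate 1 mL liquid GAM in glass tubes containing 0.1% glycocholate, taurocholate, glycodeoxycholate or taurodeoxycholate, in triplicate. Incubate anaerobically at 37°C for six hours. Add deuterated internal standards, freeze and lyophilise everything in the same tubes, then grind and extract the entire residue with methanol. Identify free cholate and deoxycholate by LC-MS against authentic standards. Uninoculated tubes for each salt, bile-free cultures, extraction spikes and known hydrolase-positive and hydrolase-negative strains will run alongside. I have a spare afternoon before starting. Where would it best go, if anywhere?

The likeliest way to lose a true positive here would be through the products leaving solution. Lactobacilli acidify their medium, and free bile acids, especially deoxycholate, can precipitate or stick to cells as the pH falls. That would undermine a supernatant assay, but you are drying and extracting the whole culture in its original glass tube. Precipitated and cell-bound material both reach the methanol, and the deuterated standards and extraction spikes cover recovery and ion suppression well enough for a yes/no answer.

False positives could come from free acid in the purchased conjugates, bile acids in the animal-derived medium, or breakdown during handling. The uninoculated tubes for each salt would show all three, and the bile-free cultures account for anything arriving with the inoculum. The hydrolase-negative strain adds a comparison with living cells. If a conjugate fragments to its free acid in the ion source, that signal will appear at the conjugate's retention time, so the authentic standards let you tell it apart.

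Toxicity and timing deserve a thought, since 0.1% is about 2 mM and the deoxycholate conjugates, particularly the glycine one, can inhibit growth. However, LC-MS can detect conversion of a small fraction of that substrate, so you need neither vigorous growth nor complete hydrolysis. The positive strain shows that the incubation and workup can reveal activity. A very slow reaction could still escape detection, which simply means that a negative describes six hours under these conditions. A time course would be useful for ranking substrate preferences, but you aren't asking that.

Further metabolism is also unlikely to erase the answer. This organism is not expected to carry out 7-dehydroxylation, and any reconjugation by the hydrolase is unlikely to consume all the free acid. With each salt in its own tube, there is no ambiguity about which substrate supplied the product.

I don't see anything that needs your spare afternoon. Keep it, and run the protocol as drafted.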